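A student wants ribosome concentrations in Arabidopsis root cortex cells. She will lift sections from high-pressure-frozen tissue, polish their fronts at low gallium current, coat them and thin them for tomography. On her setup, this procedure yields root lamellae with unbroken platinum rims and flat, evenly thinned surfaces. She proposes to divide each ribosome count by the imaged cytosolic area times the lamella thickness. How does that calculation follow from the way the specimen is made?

Start with the milling. The beam removes material above and below a slab, leaving a thickness t at each position. The volume under a chosen region is the sum of all its small areas, each multiplied by its local thickness.

A single thickness can misrepresent that volume when the beam leaves curtains, ridges and grooves along its direction of travel. These can persist in root lift-outs polished gently with their tops bare. In that event, the thing to try is a top cap of organometallic platinum, a 1 nA polish and a face coat. As laboratories get differing results, one would check it beside sections polished at 1 nA ahead of capping.

Her rims, however, are unbroken and her lamellae are flat. Whichever part of that sequence is helpful, it has nothing to repair here, and the ordinary derivation applies.

1. Choose a region that is cytosol through the full depth of the slab, and call its area A.
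2. Measure t between the two surfaces in the tomogram, perpendicular to the slab. If damaged surface layers are excluded from counting, subtract them from t as well.
3. Since t is effectively constant across the region, the sum of small volumes reduces to V = A × t.
4. A concentration c puts an expected c × V ribosomes in that volume. Count the N ribosomes whose centres lie inside it.
5. Solve for concentration to obtain c = N / (A × t). With lengths in micrometres, this is ribosomes per cubic micrometre.
6. Repeat with each tomogram's own thickness, and summarize by root so that neighbouring fields are not treated as independent plants.

She should keep her preparation and use the calculation she proposed.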